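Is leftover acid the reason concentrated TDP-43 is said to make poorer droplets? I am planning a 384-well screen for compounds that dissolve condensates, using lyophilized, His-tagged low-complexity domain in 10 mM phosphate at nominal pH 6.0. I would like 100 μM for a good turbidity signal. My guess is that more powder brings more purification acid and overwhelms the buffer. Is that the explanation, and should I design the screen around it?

Plan around the effect, which is real in your preparation, but do not assume that cause. Acid might lower the pH and weaken phase separation. Contacts between neighboring helices might instead become so strong that growth stalls. Neither has been shown to be responsible.

What does happen is that 40 μM gives fusing droplets a few micrometers in diameter, while 100 μM gives nonfusing ones below a micrometer. By 200 μM, turbidity is down near that of 20 μM, and diluting back to 100 μM produces more and larger droplets in a couple of minutes. A weak signal therefore does not show that your wells need more protein.

I would set up the screen this way.

1. Make control wells at about 40 μM and inspect size and fusion after 5 min at 25 °C. Fusion is better there than at 20, 100 or 200 μM.
2. If 100 μM is essential, add yeast RNA to 20 ng/μL final. Droplets then fuse within minutes. Aggregation is not delayed, and your hits will be against protein–RNA condensates.
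3. If you need concentrated, RNA-free wells and they do not fuse, use a microelectrode to compare their final pH with that of a fusing 40 μM sample. If there is a difference, remake the concentrated sample at the matching pH and image both at equal age.
4. If that restores fusion, keep the concentration and control pH throughout the screen. If fusion is absent at matched pH, step down twofold with fresh samples and pick the one that fuses best.
5. When a control looks clear, view a more dilute sample before adding protein. Check the buffer too, because 70 μM in 20 mM MES at pH 5.5 yields very few droplets.

Since you only wanted 100 μM for signal, build the screen at 40 μM and call hits from images.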